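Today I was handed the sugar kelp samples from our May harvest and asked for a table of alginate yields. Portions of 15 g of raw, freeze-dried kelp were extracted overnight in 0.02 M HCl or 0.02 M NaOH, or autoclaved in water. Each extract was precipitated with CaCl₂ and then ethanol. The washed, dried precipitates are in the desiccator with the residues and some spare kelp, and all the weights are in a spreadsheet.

I can't fill in that table from weights. The two mild treatments probably left most alginate in the cell walls, and their calcium pellets could be richer in fucose than in mannuronic acid. Calling them alginate might put me out severalfold, even tenfold. That scale is too uncertain to use as a correction.

So I need sugars for the kelp, residues and both sets of precipitates, since alginate can slip through to the ethanol step. I'll give portions an hour in 72% sulfuric acid at 30 °C and an hour in 4% at 121 °C, with a known alginate for recovery. Anion-exchange chromatography will give me both uronic acids, fucose and glucose. I'll ash separate portions.

My alginate fraction is 0.907 × the recovery-corrected sum of the mannuronic and guluronic mass fractions. My percentage yield is then 100 × precipitate grams × that fraction ÷ 15.

For each sugar, the precipitates together shouldn't contain more grams than the kelp held minus what remains in the residue. Meanwhile, I'm relabelling the pellet column "CaCl₂-precipitated solids, alginate content undetermined".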